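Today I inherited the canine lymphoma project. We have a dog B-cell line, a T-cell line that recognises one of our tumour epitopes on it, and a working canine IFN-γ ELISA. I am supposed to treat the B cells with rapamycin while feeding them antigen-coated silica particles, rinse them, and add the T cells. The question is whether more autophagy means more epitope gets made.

I should anticipate less IFN-γ. Rinsed, rapamycin-treated B cells can stimulate poorly even with ready-trimmed peptide, while survival, uptake and MHC-I look fine. Particles alone could therefore mislead me. The evidence is slim and human, so I will pilot this in our dog cells.

At each dose I need particles and minimal peptide, matched below saturation, each expressed relative to its vehicle control. I will subtract the peptide log ratio from the particle log ratio and test that gap. Only a gap unexplained by labelled-particle uptake counts towards processing.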